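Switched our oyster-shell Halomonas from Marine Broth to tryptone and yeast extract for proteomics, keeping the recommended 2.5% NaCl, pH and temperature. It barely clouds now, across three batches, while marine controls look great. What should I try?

Try raising NaCl to 8% (80 g/L total) first, with 10 g/L tryptone and 5 g/L yeast extract. Halomonas often need more NaCl in this base than in Marine Broth, perhaps partly because the other sea salts are gone.

That doesn't suit every strain, so the next option is to put those salts back, starting with magnesium. Marine Broth contains plenty of magnesium and calcium, while tryptone and yeast extract supply very little. For this, keep your 2.5% NaCl and add 20 mM MgSO4, 2 mM CaCl2 and 10 mM KCl. That is 20, 2 and 10 mL per litre of separate sterile 1 M stocks, added after autoclaving and cooling to limit precipitation.

Before scaling up, compare small shaken cultures in your current medium, with 8% NaCl, with magnesium alone, with all three salts, and with artificial seawater replacing the NaCl. Include Marine Broth and uninoculated blanks, start at about OD600 0.02, and follow for two to six days. Choose the simplest version that still grows well after two further passages, because carryover from Marine Broth can disguise a deficiency.

If salts don't restore growth, try iron next, since Marine Broth includes ferric citrate. About 20 µM is a reasonable starting supplement. The other candidate is the nutrient base, particularly if you are using LB amounts. Drop to 5 g/L tryptone and 1 g/L yeast extract, and try peptone in place of tryptone in a parallel tube, keeping the salts in both.

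Marine Broth itself is a workable fallback for cellular proteomics if you filter out its precipitate before inoculating. Whichever medium you use, keep it the same across samples and harvest at the same growth phase, as salinity, magnesium and iron all affect the proteome. Wash pellets two or three times in cold, protein-free saline of matching strength (8% NaCl if grown at 8%) with magnesium included, since water or dilute buffer may lyse the cells. Then remove the salt during your usual cleanup before mass spectrometry.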